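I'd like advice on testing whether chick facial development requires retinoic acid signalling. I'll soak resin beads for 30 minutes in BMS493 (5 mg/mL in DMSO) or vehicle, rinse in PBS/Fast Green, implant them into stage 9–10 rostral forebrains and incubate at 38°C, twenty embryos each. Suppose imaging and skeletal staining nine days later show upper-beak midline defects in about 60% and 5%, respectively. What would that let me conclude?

The early forebrain is easily injured, so it is fair to ask whether the surgery, bead or DMSO could cause midline defects. Your vehicle embryos experience all three, though, and show only about one defect in twenty, against twelve in twenty with the drug. Handling would have to be far more damaging in the drug group to explain that gap. With matched beads and placement, it accounts for the background at most.

The next question is whether BMS493 acts through its intended target. A 5 mg/mL soak is roughly 12 mM, but that is a loading concentration, and the tissue receives much less as the rinsed bead releases it. Nonspecific toxicity would have to destroy enough nearby tissue to deform the beak while leaving the embryo viable for nine days. That is possible, but a receptor-mediated effect is likelier, because retinoid signalling in this region helps sustain the Shh and Fgf8 signals that drive frontonasal growth. BMS493 is an inverse agonist, so it can repress targets more strongly than simple loss of retinoic acid would. Reduced expression of an early target such as RARβ, together with rescue by retinoic acid, would strengthen the attribution.

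There is also a limit on location. The drug can diffuse from the forebrain into adjacent ectoderm and neural crest, and those tissues signal to one another, so the bead's position does not tell you which cells need the receptors.

Your result would support the conclusion that normal upper-beak midline development requires retinoic acid receptor signalling in the rostral head, at or after stages 9–10. The unaffected 40% would be unsurprising given variation in bead position and delivery. It would not identify the responding tissue or receptor subtype, or separate a direct facial effect from one relayed through the forebrain.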